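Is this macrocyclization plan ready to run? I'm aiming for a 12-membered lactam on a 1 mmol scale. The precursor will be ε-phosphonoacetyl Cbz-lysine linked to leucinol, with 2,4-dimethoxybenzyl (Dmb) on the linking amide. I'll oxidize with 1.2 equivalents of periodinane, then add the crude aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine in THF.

Look at how near your turn-inducing group is to your electrophile. Such groups help by changing a chain's shape, but at close range their size can shut out the nucleophile.

Your linking nitrogen is bonded to the carbon next to the aldehyde. Dmb there can abolish closure, probably sterically. The direct evidence is limited to a benzyl side chain, but your isobutyl compound has the same arrangement, so you risk the batch.

Keep the closure conditions and move Dmb to the lysine ε-nitrogen, where yields are typically 80–90%. Install it by reductive amination of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Next, acylate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane, and then couple leucinol itself using PyAOP and DIPEA.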